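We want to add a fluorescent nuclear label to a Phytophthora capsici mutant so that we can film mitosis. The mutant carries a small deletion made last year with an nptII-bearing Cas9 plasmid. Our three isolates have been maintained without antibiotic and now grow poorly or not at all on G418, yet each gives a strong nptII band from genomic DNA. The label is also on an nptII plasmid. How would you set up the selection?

A genomic band shows that nptII is present, but only expression makes cells resistant. A completely silenced isolate may therefore be selectable with fresh nptII, whereas partial silencing invites false positives. Reject isolates showing any growth at your normal G418 dose. Require undetectable transcript by RT-PCR, with actin and resistant-line controls. Then require that protoplasts given no plasmid regenerate well without drug and form no colonies on G418. Transform an isolate that passes, repeating that control. Support comes from limited work in P. sojae, so these checks must decide for your species.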